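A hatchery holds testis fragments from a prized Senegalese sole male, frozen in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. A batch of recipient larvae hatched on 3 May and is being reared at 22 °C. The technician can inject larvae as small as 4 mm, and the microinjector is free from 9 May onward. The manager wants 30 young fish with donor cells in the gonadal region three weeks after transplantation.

**Question 1. On what date should the technician inject, and why?**

She should aim for 13 May, when the larvae will be ten days old, about 5.2 mm long and entering metamorphosis. She should examine them daily beforehand, accepting early eye migration and avoiding fully settled fish.

Starting on 9 May is attractive because younger larvae have less developed immunity, but it could cost more than half the positives. Expect incorporation in about one in four at the onset of metamorphosis, and around one in ten at best well before or after it. The gonad may be only briefly receptive, though the mechanism is unproven. Very young larvae also suffer more background mortality.

Cooler water would delay the date. Hatchery records are the best guide, with days ≈ 220 / temperature in °C as an untested fallback.

**Question 2. What should she do on the day?**

She should thaw and dissociate the fragments, then label the cells with PKH26. The selected larvae are anaesthetised for one minute in seawater containing 75 mg/L MS-222. Each receives about 13 nL intraperitoneally through a ground needle with a 40–60 µm opening. They then go into replicate tanks at about 20 °C, with uninjected siblings of the same age reared alongside.

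**Question 3. How many larvae are needed, and how is success judged?**

Use larvae injected = positives wanted / (survival × 0.27). Assuming 75% survival, 30 / (0.75 × 0.27) rounds up to 149, so about 180 provides a margin.

At three weeks, incorporation is the number with labelled cells in the gonadal region divided by the number examined. Survival is reported separately, and the controls reveal background deaths and autofluorescence. Fluorescence does not prove future donor gametes. The best day is also only loosely known, which she could check by injecting small groups slightly earlier and later.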